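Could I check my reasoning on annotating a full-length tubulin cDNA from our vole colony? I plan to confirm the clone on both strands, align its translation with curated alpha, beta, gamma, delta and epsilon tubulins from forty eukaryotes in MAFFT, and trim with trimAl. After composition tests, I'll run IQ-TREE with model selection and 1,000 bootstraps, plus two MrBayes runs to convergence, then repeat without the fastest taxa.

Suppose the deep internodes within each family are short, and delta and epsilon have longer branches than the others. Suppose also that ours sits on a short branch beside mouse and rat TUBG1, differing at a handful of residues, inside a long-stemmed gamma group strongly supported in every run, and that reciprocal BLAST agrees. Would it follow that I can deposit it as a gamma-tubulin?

For this annotation to be wrong, something would have to place a different kind of tubulin among the gamma sequences in every analysis. Long-branch attraction is the obvious candidate, because likelihood and Bayesian methods can share a model error and both support the wrong tree. It could well affect where delta and epsilon attach. Your sequence, however, sits on a short branch and differs from mouse and rat TUBG1 at only a handful of residues. Convergence cannot plausibly produce that similarity across roughly 450 amino acids.

I next consider the short deep internodes and the long gamma stem. The internodes make the early branching order within each family uncertain, but family membership does not depend on that order. The long stem could make the root of the gamma group hard to place, yet it also separates gamma clearly from the other families. Trimming might conceal an unusual segment, although a substantial chimera or frameshift would be incompatible with a full-length translation so close to the rodent proteins, and reciprocal BLAST does not depend on the trimmed alignment.

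What might the trees miss altogether? Rodents have two very similar gamma-tubulins, TUBG1 and TUBG2, and a broad protein tree is not the best tool for separating them. That would matter for a claim about the exact gene, but either is a gamma-tubulin. A transcribed retrocopy is conceivable, though an intact, highly conserved reading frame gives me no reason to suspect one, and it would belong to the same family. Contaminating mouse or rat cDNA would also fall in this position, but should match its source essentially exactly, whereas yours would have several differences confirmed on both strands.

Given the results you describe, I would go ahead and deposit it as a gamma-tubulin, with no additional work. I am very confident that the risk of a wrong family assignment is negligible, because the uncertain parts of the tree have no bearing on that name.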